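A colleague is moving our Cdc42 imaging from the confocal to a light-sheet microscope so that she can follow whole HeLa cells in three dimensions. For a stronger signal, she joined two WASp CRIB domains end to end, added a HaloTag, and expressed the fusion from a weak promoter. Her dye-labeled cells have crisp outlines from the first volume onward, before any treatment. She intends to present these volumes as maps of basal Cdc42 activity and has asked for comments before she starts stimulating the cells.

The outlines cannot yet be called Cdc42 activity. Two directly adjacent WASp CRIB domains can put a sensor on the plasma membrane of unstimulated cells, even with a weak promoter. Changing the microscope does nothing about this, and probe that starts on the membrane probably leaves less room for a response. Repetition may strengthen WASp's weak binding to phosphoinositides, but that explanation is untested. The localization evidence is also qualitative and limited to one construct, so she should check her own design as follows.

1. Build a single-CRIB fusion, a sandwich with a fluorescent protein between two CRIBs, and one CRIB fused to dimericTomato. This is the most important change, because the last two partly prevent resting membrane binding while relocating better than a single domain.

2. Image these and her current probe in untreated cells alongside free fluorescent protein. Drop any with a strong outline.

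3. Recruit the ITSN1 catalytic region to the membrane with rapamycin to activate endogenous Cdc42, and record for about five minutes. Use dim cells, since surplus unbound probe masks movement.

4. Subtract background and calculate cytosolic depletion as 100 × (1 − after/before). Expect roughly 15% for one domain, 20% for the sandwich and 30% for the dimer.

5. Verify that the membrane-to-cytosol ratio increases, with a membrane marker to rule out changes in shape.

6. Recruit Rac and Rho activators in place of ITSN1. Then test binding to constitutively active GTPases anchored in the nucleus, or on mitochondria if the probe stays out of the nucleus.

Her best starting candidate is dimericTomato–WASp CRIB. It is selective in the activator test but can bind overexpressed active Rac1, so an N-WASP CRIB sandwich is preferable if excluding Rac is essential. She should not assume that either separates Cdc42 from its closest relatives. If she returns to HaloTag, she must recheck both baseline and response.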